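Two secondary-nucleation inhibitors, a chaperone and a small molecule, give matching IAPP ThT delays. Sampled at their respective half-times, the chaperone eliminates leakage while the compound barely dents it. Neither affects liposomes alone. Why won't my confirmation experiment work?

Your experiment may well be working, and showing that the two inhibitors do different things. Matching ThT delays need not mean matching oligomer populations. My best bet is that the chaperone also binds oligomers or shields their membrane-active surfaces, while the compound only slows secondary nucleation. The leaky oligomers could then come mainly from primary nucleation, which the compound would leave intact, though that needs testing for IAPP. Sampling at each half-time also matches fibril mass and remaining monomer, which can hide much of a purely kinetic benefit.

The next possibility is that leakage comes from the remaining monomer, since IAPP can aggregate on liposomes, especially anionic ones. The chaperone may block that, while the compound loses its effect on dilution or partitions into lipid. Finally, the compound may really be slowing elongation, which can sustain or increase oligomer levels, or it may be distorting the ThT signal.

Start by splitting an untreated half-time sample and adding chaperone, compound or buffer just before the leakage assay, at your usual final concentrations. Run fresh IAPP at about half the starting concentration alongside, with the same additions. If late chaperone abolishes leakage, it protects independently of its effect in the original reaction, so that protection cannot tell you how the oligomers formed. If fresh IAPP leaks as much as the half-time sample, your assay isn't isolating preformed oligomers, so use less peptide, less anionic lipid or a shorter read. Also try keeping the compound at its full working concentration in the liposome buffer, as restored protection would implicate dilution.

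Then check the compound with about 30% seeds, where slower initial growth indicates an elongation effect, and verify its delay without ThT by pelleting and measuring soluble peptide.

For the confirmation itself, use lightly seeded kinetics (about 2%, enough to largely remove the lag) to test secondary nucleation. Measure leakage with and without seeds, including uninhibited reactions, at roughly 0.25, 0.5, 1, 1.5 and 2 times each half-time, comparing both peak and area. Leakage that rises well before fibril mass, falls with seeding and resists the compound points to a primary origin. A secondary product should rise as fibrils grow and persist with seeding. If the compound still does little, report that it delays aggregation without protecting membranes.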